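When the receptor blocker fucoidan fails to reduce macrophages' uptake of protein-coated nanoparticles, a hasty reader dismisses the receptor. But at saturating doses without serum, fucoidan also boosts uptake of bare particles, for unknown reasons, and that gain can conceal a real blockade.

Similarly, valinomycin should speed up a charge-moving enzyme in vesicles by relieving the voltage that opposes it. With one nitric oxide reductase it also inhibits the enzyme, which can then appear to move no charge. Both reagents have a second effect that cancels the informative one.

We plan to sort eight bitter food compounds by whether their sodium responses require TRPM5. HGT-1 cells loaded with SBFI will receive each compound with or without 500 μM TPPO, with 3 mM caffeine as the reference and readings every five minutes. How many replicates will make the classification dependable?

Counting replicates presumes that the difference between wells reflects only the blocked target. An opposing action would recur in every well, and averaging would preserve it. TPPO occupies the place of fucoidan or valinomycin, and sodium that of uptake or enzyme rate, so compounds that need TRPM5 could be confidently classed as independent.

In HGT-1 cells, 500 μM TPPO itself produces a caffeine-sized rise, and the two together roughly double the response, although TRPM5 knockdown removes most of caffeine's effect. Nicotine moves the baseline too, and the TRPM4 blocker 9-phenanthrol interferes with SBFI's spectrum.

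Spend the replicates on knockdown. Give vehicle and each compound to qPCR-verified silenced cells and to mock and non-targeting controls. Since caffeine adds only about 4% at 30 minutes, allow six wells per condition in at least four independent experiments.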